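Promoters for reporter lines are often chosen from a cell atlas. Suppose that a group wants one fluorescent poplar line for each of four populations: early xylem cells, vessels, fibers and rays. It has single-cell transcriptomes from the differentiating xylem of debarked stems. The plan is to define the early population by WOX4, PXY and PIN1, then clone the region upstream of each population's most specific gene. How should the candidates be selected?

A promoter inherits any error in its cluster's name. The supposed early population may consist of ray parenchyma, so its reporter could light up rays. Support for this swap is limited and inconsistent between laboratories, and each atlas needs its own check.

Before cloning, score every cluster for photosynthesis and meristem-initiation genes. Where feasible, also correlate its cells with whole transcriptomes from laser-dissected rays, vessels and fibers. Treat a cluster with only photosynthesis elevated as putative ray, and subdivide any with mixed signals. Take early-cell promoters from a cluster with strong meristem and weak photosynthesis expression.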